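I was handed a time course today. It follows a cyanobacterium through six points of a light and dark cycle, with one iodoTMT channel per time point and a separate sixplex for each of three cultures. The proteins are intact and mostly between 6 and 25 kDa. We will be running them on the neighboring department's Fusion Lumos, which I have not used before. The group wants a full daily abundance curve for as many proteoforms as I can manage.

My habit would be one stepped HCD scan at 30/40/50%, but that is too gentle to release reporters reliably from whole proteins. I could get convincing curves for a quarter of the cysteine-containing identifications and gaps in all the rest. Assigning channels to time points does nothing to change that.

So I will trigger two scans from each precursor, using 25% CID to name it and 80% HCD to read the channels. I should get about twice as many complete curves, which is worth losing roughly 30% of the names.

I must not overpromise. My estimate per sixplex is identifications × cysteine fraction × 0.6, and the overlap among cultures will be smaller. That 0.6 has little support across instruments, so I will count completeness in a first injection and substitute it.

I will isolate at 2 m/z and step the FAIMS voltages if the source is available. Afterward, I will sum reporters across scans matching within 10 ppm of deconvolved mass and 30 seconds, and plot only cysteine-containing proteoforms with all six points.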